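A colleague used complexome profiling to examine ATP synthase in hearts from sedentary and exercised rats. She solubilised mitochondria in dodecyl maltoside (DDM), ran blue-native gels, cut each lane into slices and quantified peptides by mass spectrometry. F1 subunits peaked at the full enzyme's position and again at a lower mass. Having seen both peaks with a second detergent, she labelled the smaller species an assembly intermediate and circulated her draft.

A migration profile records the complexes that survive the gel, whichever instrument reads it. Coomassie G-250 can dislodge F1 from Fo before any slice is cut, and the released F1 yields the same peptides as F1 awaiting assembly. Both detergent runs included the dye, so their agreement does not establish the label.

I recommend collecting the main dataset by high-resolution clear-native PAGE. Hold the DDM-to-protein ratio constant and leave Coomassie out of samples and buffers. Add 0.05% sodium deoxycholate and 0.02% DDM to the cathode buffer, where they form the charged micelles that drive migration. Run at 4°C and slice the entire lane, including the front. For a semi-quantitative assembled fraction, divide ATP5A intensity in the holoenzyme slices, near 610 kDa, by its sum over all slices. Verify that Fo subunits share that peak.

The existing profiles cannot be rescaled, since reports of the artefact are qualitative and its size may vary between groups. The intermediate may still be real. Divide one extract between the two gel systems, and suspect any F1 peak found only with Coomassie.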